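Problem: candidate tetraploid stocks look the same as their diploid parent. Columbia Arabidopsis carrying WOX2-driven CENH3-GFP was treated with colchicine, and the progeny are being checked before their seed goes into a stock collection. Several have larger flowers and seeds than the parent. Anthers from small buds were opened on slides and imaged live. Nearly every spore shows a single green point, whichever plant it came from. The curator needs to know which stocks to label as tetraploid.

**Likely cause:** The spores are too young. Arabidopsis meiocytes, tetrads and early microspores typically have a green autofluorescent dot that owes nothing to the transgene. It vanishes at the mid-uninucleate stage, and WOX2-driven centromere labeling follows at the late uninucleate stage. The single point therefore says nothing about ploidy, and more laser power will not help.

**Remedy:**

1. Verify the promoter in the stock records. Use WOX2, because 35S gives no gametophytic signal and LAT52 gives overwhelming fluorescence. Keep the native CENH3 gene, which the C-terminal fusion cannot replace.
2. Work from small to large buds on a diploid reporter plant and a nontransgenic plant without changing the settings. Locate the stage at which the nontransgenic dot has gone and reporter nuclei contain sharp dots.
3. Sample the candidates at this late uninucleate stage. Look for enlarged, vacuolate spores with one decondensed nucleus. Reject dividing cells with doublets. Also avoid older pollen, where vegetative labeling spreads out and the other nuclei are too compact.
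4. Count through the full depth of each nucleus in z-stacks. Aim for three replicates of 100 or more spores, recording oversized or very bright dots as probable merged centromeres.
5. Plot each candidate's entire distribution beside the diploid's.

**Reading the result:** Diploids should peak at five, triploids at seven to eight, and tetraploids at ten. In a new tetraploid, expect only about two thirds of spores to show exactly ten, owing to both real aneuploidy and undercounting. Do not reject a stock because some spores show nine. Confirm any suspected chromosome loss with meiosis II spreads and a search for micronuclei in tetrads.

**Caution:** Not every laboratory gets the same results, so treat step 2 as a test of whether the approach works on your material. These expectations apply to the WOX2 reporter in Columbia. Recalibrate for another promoter, accession or species.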